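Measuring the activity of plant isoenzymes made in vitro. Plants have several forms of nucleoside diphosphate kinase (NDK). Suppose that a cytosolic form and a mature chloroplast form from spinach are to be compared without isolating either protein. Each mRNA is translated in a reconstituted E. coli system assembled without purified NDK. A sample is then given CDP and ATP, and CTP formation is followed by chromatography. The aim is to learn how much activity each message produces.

The assay counts every enzyme that makes CTP, including any carried in with the translation components. Withholding purified NDK therefore does not guarantee an inactive starting mixture. Repurifying everything can also fall short, since trigger factor preparations can carry high NDK-like activity that stringent repurification does not lower. Although this is established for only one laboratory's material and procedure, other batches, commercial ones included, should be regarded as possible carriers.

The principal measure is to omit trigger factor, a folding chaperone dispensable for peptide synthesis. Its contaminant is probably host NDK. If it is instead adenylate kinase, omission still removes it but might not lower CTP formation.

Next, purify the remaining proteins on two successive affinity columns in stringent buffer. For the ribosomes, prepare a base of 20 mM HEPES-KOH pH 7.6, 6 mM magnesium acetate and 7 mM 2-mercaptoethanol. Dilute them 20-fold in base containing 0.33 M KCl, 1% Triton X-100 and 1 mM DTT, and centrifuge at 150,000 g for 2 h at 4°C. Rinse the pellet, dissolve it in base with 30 mM KCl, and repeat the wash. Finally, dilute tenfold in low-salt buffer and concentrate on a 30 kDa filter, three times over. Practical experience points to a lower translation yield afterwards.

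To locate lingering activity, incubate individual components at double their working concentration with 2.5 mM ADP, with and without 1.25 mM CTP, in 100 mM HEPES-KOH pH 7.6, 70 mM potassium glutamate, 0.375 mM spermidine and 11 mM magnesium acetate. After 2 h at 37°C, compare CTP-dependent ATP formation with a blank and 1.6 and 16 nM NDK standards.

Proteins requiring trigger factor for folding are untested in the cleaned system, so the comparison describes activity obtained without it. Translate both spinach messages in one cleaned batch, and report each CTP formation rate after subtracting that of a reaction lacking mRNA.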